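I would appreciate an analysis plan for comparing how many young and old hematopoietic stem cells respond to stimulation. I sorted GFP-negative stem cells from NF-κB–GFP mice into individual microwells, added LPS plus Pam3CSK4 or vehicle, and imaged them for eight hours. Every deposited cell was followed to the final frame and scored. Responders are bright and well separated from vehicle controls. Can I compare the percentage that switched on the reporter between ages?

Yes, compare the percentages directly. They can mislead when used to infer basal signaling in freshly harvested marrow, where weak chronic activity may go unseen and activated old cells may already have differentiated out of the stem cell gate. You defined your population before stimulation and scored every member. A cell that begins differentiating still counts, and your endpoint is a bright, acute response.

1. Set the GFP threshold from vehicle wells, using the same rule for both ages.
2. For each mouse and condition, divide the number of cells that became positive by the number deposited.
3. Subtract each mouse's vehicle percentage from its stimulated percentage.
4. Plot one value per mouse, since cells from the same animal are not independent replicates.
5. Compare ages with Welch's t-test if those values are reasonably distributed, and give the difference with its confidence interval.

Describe the outcome as the proportion of initially GFP-negative stem cells that induced the reporter within eight hours. A lower value in old mice means that fewer did so.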